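In male Sprague-Dawley rats of about 200 g, an electrosurgical needle embedded in the heart at 20–25 W often sticks and causes fatal bleeding. Needles seem the obvious way to destroy the buried atrioventricular node and block conduction from atria to ventricles, but lasting block does not require penetration. Results differ between labs, and needles work in some, so check this in your own hands.

The stuck needle probably tears the muscle on withdrawal. Whether lower power prevents this isn't established.

Use a polished, blunt 0.8 mm tip on the surface. It gives four-week block in most of these rats, although roughly one in ten still dies. Avoid a 2.0 mm tip, which usually touches the aorta and causes fatal bleeding.

1. Polish the end of a straight iron wire, 0.8 mm wide and 3 cm long, until rounded. Secure it to a monopolar electrosurgical pencil with insulating tape. Place the return electrode on the rat's back.
2. With anesthesia, ventilation and analgesia, open the right chest between the third and fourth ribs. Retract the right auricle with a sterile cotton swab.
3. Find the fat pad between the auricle and aortic root. Rest the tip between pad and aorta, without piercing the muscle or touching the aorta.
4. Deliver 20 W for 5 seconds or 25 W for 3 seconds in coagulation mode. Both work similarly well.
5. On the electrocardiogram, look for atrial P waves dissociated from a slow, regular ventricular rhythm. If block is absent after one minute, repeat only once.
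6. Watch closely for two hours, then confirm block with five-minute recordings at one, two and four weeks. Longer-term stability isn't established.

Injecting ethanol or formaldehyde instead rarely gives lasting block in these rats, and formaldehyde often kills. Electrosurgical needles can give lasting block in six-month-old females, even where males and three-month-old females die. The surface tip's advantage isn't established for females, other sizes or strains, mice or other generators, so check before choosing there. Established large-animal catheter ablation needs no change.

To check, first try your needle and the blunt tip on fresh cadaver hearts at your settings, looking for sticking, tearing and aortic clearance. If the needle sticks, switch to the surface tip or retest at lower power. If it releases cleanly, it remains an option. If the blunt tip crowds the aorta, try a narrower one, though it may ablate too little.

Cadavers cannot show bleeding or block, so follow with a small approved pilot, counting first-hour bleeding deaths and four-week block among all operated animals. Keep a method that does well on both, and otherwise revise the tip or power.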